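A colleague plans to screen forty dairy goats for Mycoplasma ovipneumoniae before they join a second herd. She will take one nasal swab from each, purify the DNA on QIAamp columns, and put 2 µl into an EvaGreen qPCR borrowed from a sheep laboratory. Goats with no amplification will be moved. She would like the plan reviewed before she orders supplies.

Those negatives would not justify moving a goat. In domestic sheep, column extracts can inhibit one such assay so badly that undiluted nasal DNA misses most infections. The inhibitor is unidentified. The effect is not established in goats, so plan for it here. She should swab the nasopharynx and run each extract both undiluted and at 1:10 in PCR-grade water, accepting the correct melt peak in either well. Repeatable positives only after dilution would reveal inhibition. Before moving any goat, she should cross-check its negative nasopharyngeal extract by conventional PCR and sequence any product.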